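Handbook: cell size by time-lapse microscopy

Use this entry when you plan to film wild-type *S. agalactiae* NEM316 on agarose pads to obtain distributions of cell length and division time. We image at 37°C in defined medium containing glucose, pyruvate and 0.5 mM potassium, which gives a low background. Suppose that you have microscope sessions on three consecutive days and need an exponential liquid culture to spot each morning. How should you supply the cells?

Most people would keep one tube going in imaging medium and dilute it daily. Within three such cultures, however, NEM316 is enriched for mutants of FabT, the repressor of fatty acid synthesis. A distribution presented as variation among identical cells could then include several genotypes.

1. Run a pilot with three lines in imaging medium and three in Todd Hewitt broth. Sanger-sequence *fabT* from the stock and after passages one and three. The early sample matters because even one overnight cannot be presumed safe.
2. Extract DNA from the bulk liquid, because an isolated colony can conceal a mixture. Look for paired peaks or the superimposed sequence left by a frameshift. Mutant peak height over combined mutant and wild-type height estimates the mutant fraction.
3. Act on where the mutants occur. If there are none, preculture of the tested length is reasonable. If the stock or broth has them, begin again from a verified colony. If only imaging medium has them, continue below. This is the first remedy to try, although its benefit remains to be shown.
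4. For each session, grow three colonies overnight in separate tubes of Todd Hewitt, where equivalent passaging does not produce this enrichment.
5. Dilute into new broth, grow to about OD600 0.4, and freeze a pellet to record the starting genotype.
6. Wash twice in imaging medium to remove broth, and inoculate at about 0.05.
7. Follow OD and spot cells once its logarithm is rising linearly. Log the lag separately, so that adjustment is not counted as division time.
8. Total log2(final OD/starting OD) for all liquid steps in imaging medium, and add the rounds of division on the pad. This records the generations spent in that medium.
9. Keep the remaining liquid culture incubating until filming ends, then sequence its *fabT* to look for change during the session. Pool movies from cultures that still match their frozen reference.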